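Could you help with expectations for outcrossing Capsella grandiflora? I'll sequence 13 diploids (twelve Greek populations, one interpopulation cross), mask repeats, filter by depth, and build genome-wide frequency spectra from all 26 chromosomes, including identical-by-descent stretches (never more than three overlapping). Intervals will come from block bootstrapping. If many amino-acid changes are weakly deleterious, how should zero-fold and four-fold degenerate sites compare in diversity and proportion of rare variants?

Let's begin with what a frequency spectrum assumes. The standard theory describes chromosomes drawn independently from a large, randomly mating population. Capsella grandiflora is self-incompatible, with high diversity and rapidly decaying linkage disequilibrium, so it fits well, apart from two features we should size up.

The first is identity by descent. Within such a stretch we count one chromosome twice, turning its singletons into doubletons. At worst, three overlapping stretches leave us 23 independent copies out of 26. Locally, that converts about 3 in 23 singletons, lowering their share by roughly three percentage points, and reduces pairwise diversity by about 1%, because only three of 325 pairs are duplicates. Genome-wide, the effect will be smaller. It also acts on both site classes together, so erasing their contrast would take far more inbreeding than we have.

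The second is pooling populations, with one plant from a cross. Strong structure would distort the spectrum, but taking one plant per population limits the effect, and the cross simply contributes chromosomes from two sources. Zero-fold and four-fold sites are interleaved and share that history. We might move the four-fold baseline away from the textbook shape, but we would not expect to create or reverse the difference between classes.

So we should expect clearly lower diversity and a larger proportion of rare variants at zero-fold sites. As rough estimates, four-fold diversity might be 1–2%, with zero-fold diversity about a fifth to a third of that. Singletons should make up somewhere near the neutral 27% of the folded four-fold spectrum, and noticeably more of the zero-fold one. Strongly deleterious mutations mainly reduce diversity by being absent, whereas weakly deleterious ones segregate but stay rare, so the frequency shift is our evidence for weak selection. Using all 26 chromosomes is reasonable, with bootstrap blocks long enough to span local linkage.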